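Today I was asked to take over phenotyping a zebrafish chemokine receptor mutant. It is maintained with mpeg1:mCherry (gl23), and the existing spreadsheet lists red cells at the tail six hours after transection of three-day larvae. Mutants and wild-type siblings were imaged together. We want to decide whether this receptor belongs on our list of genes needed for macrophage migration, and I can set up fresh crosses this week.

A quick comparison could assign a neutrophil gene to macrophages. Some neutrophils glow red in gl23, so losing them from the wound would shrink the spreadsheet totals even if macrophages migrated normally.

I need to breed in mpx:GFP (i114) and repeat the injury. I will take full-depth stacks in both channels, calibrate thresholds and bleed-through on single-reporter siblings, and score from the vascular loop to the cut.

Working within slices, I will call red-only cells macrophages (R), including those with mere green inclusions. Cells filled evenly with both colors (D) will join green-only cells (G) as neutrophils. Comparing R between genotypes answers our question.

I expect D/(R + G + D) to be near one seventh in wild types, although the reverse-color reporters give nearer one fiftieth. Those expectations have little independent support, so I will measure the fraction in each genotype. A brief movie should show that D cells are faster and rounder. Before listing the gene, I will confirm any deficit with csf1r, omitting pigment cells.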